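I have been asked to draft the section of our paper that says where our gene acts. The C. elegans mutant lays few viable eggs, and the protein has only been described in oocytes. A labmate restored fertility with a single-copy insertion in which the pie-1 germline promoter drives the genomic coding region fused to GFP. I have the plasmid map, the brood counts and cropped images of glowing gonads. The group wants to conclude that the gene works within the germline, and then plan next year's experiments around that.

The conclusion needs the transgene to be confined to the germline, and rescue only tells me that the protein works. Cropped gonads cannot help. What catches my eye is "genomic": the native introns came along, and introns can carry enhancers. A germline-promoter transgene can also be expressed in the intestine, even at single copy and with an oocyte protein. Intronic sites for GATA factors, which drive gut transcription, are a possible cause. That explanation is untested and nobody knows how often this happens, so I must check our line.

First I will list every native piece in the plasmid. Then I will scan both intron strands for sites of tissue-defining factors, especially GATA factors. Chance gives about 2Lp hits, with L the total intron length and p the match probability per position at that base composition, so hits only tell me where to look. If there are some, I will predict oocytes plus probably intestine.

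The most useful job is to image whole animals, including a long exposure. I must not wave gut glow away as granules. I will image age-matched untagged worms identically, subtract their mean intestinal intensity, and compare the remainder with their variation. An excess specific to the GFP channel that recurs in independent insertions is probably real.

If I find one, I will look for transgene RNA in the gut to separate local expression from imported protein. Next I will compare a version with mutated sites or synthetic introns at the same locus. Persistent signal would send me to the promoter, untranslated regions and insertion site.

The claim then depends on removing the gut expression, perhaps with cDNA and synthetic introns, verifying that by imaging, and showing that fertility is still restored. Whether the native gene is expressed in the gut is a separate question, which needs the endogenous product examined.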